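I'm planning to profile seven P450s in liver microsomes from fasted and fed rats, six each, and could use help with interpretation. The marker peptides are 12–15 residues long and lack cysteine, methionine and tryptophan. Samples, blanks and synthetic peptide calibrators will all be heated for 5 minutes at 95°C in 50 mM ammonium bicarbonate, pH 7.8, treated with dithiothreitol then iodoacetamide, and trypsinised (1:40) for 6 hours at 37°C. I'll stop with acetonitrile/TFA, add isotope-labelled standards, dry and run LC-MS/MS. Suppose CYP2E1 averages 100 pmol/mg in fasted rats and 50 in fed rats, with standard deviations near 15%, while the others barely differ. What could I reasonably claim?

Your marker starts inside a membrane protein, and it only counts once trypsin releases it. Heating without detergent can leave aggregates, and anything still undigested is lost when you add acetonitrile. Your calibrators are already free peptides, and the labelled standards arrive afterwards, so neither reveals that loss. It could make the absolute values appreciably low. To create your difference, though, release would have to be twice as efficient in fasted samples, selectively for CYP2E1. That is unlikely with identical processing and six other P450s holding steady.

Once released, the peptide could degrade or stick to surfaces. Your sequences avoid the main oxidation and alkylation targets, and any deamidation should affect both groups similarly. Losses during drying and ion suppression are corrected by the labelled standards.

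You could reasonably claim that fasting roughly doubles CYP2E1 per milligram of microsomal protein, with little change in the other six. The difference is large against 15% scatter and fits CYP2E1's known response to fasting. Report 100 and 50 pmol/mg as peptide-based estimates unless you verify complete digestion. Claims about catalytic activity or the mechanism of induction would need separate measurements.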